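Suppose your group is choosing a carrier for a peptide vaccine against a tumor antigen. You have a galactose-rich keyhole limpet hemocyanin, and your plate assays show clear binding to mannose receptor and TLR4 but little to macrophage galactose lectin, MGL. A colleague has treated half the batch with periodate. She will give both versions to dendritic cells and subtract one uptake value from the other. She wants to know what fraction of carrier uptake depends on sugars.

Notice that this carrier has plenty of galactose, yet MGL barely binds it. Its ligands may be buried. Periodate attacks vicinal diols, so residues without them, such as 3-substituted galactose or GalNAc, survive while outer sugars are damaged. Expect her treated carrier to bind MGL better, even as mannose receptor and TLR4 binding fall. Her subtraction could then mix a lost uptake route with a gained one. Unmasking is an unproven explanation, and the direction can vary with conditions, so she must check this batch.

First, measure each receptor separately against native, mock-treated, oxidized, and PNGase F-treated carrier. Use several periodate doses, because exposure may give way to destruction. Expect the enzyme to weaken mannose receptor and TLR4 binding while changing MGL binding little.

Second, if denaturation aggregates the carrier, dissociate it in 130 mM glycine and 2.5 mM EDTA at pH 8.6. Heat at 60 °C for 15 minutes, cool, and digest for 24 hours at 37 °C. Restore calcium before testing binding. O-glycans and N-glycans with core α1-3 fucose will remain.

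Third, include dissociated, undigested carrier. Removing N-glycans can disassemble oligomers, whereas periodate tends to crosslink subunits through Schiff bases, and size can itself affect uptake.

Fourth, immobilize each preparation and probe its remaining sugars with several labeled lectins. Oxidized protein may resist amine-reactive dyes and fail to enter a resolving gel.

Fifth, test any gain. Run other Fc-tagged receptors on the same material, and MGL on an oxidized nonbinding glycoprotein. A selective gain argues against generic aldehyde capture. Reduce residual aldehydes, and confirm that EDTA and competing GalNAc suppress binding to the oxidized carrier.

She can then compare uptake, describing both treated carriers as partially modified. The subtraction will not give her the fraction she wants, and undiminished uptake would not show that sugars are dispensable.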